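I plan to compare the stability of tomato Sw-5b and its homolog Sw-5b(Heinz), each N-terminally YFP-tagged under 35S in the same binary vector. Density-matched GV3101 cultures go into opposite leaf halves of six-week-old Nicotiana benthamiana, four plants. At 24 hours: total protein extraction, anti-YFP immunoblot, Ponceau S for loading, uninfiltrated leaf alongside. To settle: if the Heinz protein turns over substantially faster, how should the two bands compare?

A band at 24 hours reflects how much protein has been made minus how much has been degraded. Reading it as stability therefore requires similar synthesis from the two constructs.

The main concern is that they might produce different amounts of mRNA. However, they share the promoter, vector and N-terminal YFP, and hence the translation start context, while their coding sequences are closely related. Matched cultures in opposite leaf halves also largely equalise delivery and tissue condition, and silencing has had little time to develop. Mimicking or masking a substantial turnover difference would take a transcript difference of similar size, roughly severalfold, and nothing here makes that likely. RT-qPCR across the shared YFP sequence could support a later mechanistic claim, but the prediction does not depend on it.

The early harvest could also compress the difference, because both proteins are still accumulating. If both had half-lives of days, their bands would look alike. A protein turning over within hours, however, would already lag clearly behind a stable one, so this mainly limits sensitivity to slow degradation.

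If the Heinz protein turns over substantially faster, its full-length YFP band should be fainter than the Sw-5b band from the same leaf, at about the same position and with comparable Ponceau staining. The uninfiltrated lane should lack that band. The intensity ratio measures relative accumulation and need not equal the ratio of half-lives.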